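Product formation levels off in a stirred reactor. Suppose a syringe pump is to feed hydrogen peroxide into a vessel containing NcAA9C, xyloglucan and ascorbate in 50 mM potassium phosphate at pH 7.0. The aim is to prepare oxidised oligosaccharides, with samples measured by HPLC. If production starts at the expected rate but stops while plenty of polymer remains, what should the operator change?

Change the buffer to MOPS. During peroxide-driven turnover on xyloglucan at this pH, NcAA9C inactivates sooner in phosphate. Ascorbate also reduces its copper about tenfold more slowly. A good start does not clear the buffer, because each reduced enzyme performs several cleavages and the initial rate on abundant substrate stays normal. A routine assay with reductant and air can also conceal slow reduction.

1. Pause the feed in the stalled vessel and withdraw two portions. Add fresh enzyme to one, and give both the same small dose of peroxide. Renewed production only with fresh enzyme shows inactivation. If neither resumes, replenish the ascorbate to test for depletion.
2. Prepare the next batch in 50 mM MOPS, adjusted to pH 7.0 at the working temperature. Exchange the enzyme stock into MOPS too. Keep the loadings and feed rate as before.
3. Sample from the first minutes to the end of the run. Record the initial rate, the time at which production levels off and the final yield separately. MOPS extends the enzyme's life, although inactivation still occurs.
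4. To document turnover in the two buffers independently of the pump, use a peroxide electrode with 0.1 M KCl, 50 nM enzyme, 4 g/L xyloglucan, 100 µM H2O2 and 100 µM ascorbate. Record each curve in full, and add fresh enzyme at any early plateau.
5. To document reduction, use anaerobic stopped-flow fluorescence in each 50 mM buffer with 10–200 µM ascorbate. Compare the slopes of observed rate constant against ascorbate concentration. Production need not wait for these comparisons.

Phosphate may shorten the enzyme's life because it scavenges hydroxyl radicals less well than organic buffers, but trace-metal chemistry is another possible cause, so adding a scavenger might not help. The buffer change works under either explanation. Restart with fresh enzyme in MOPS, and set the harvest time from the complete product curve.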